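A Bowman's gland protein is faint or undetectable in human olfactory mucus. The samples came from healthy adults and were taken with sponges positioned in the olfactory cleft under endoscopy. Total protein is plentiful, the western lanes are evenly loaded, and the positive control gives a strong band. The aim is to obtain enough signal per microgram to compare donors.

Suspect the collection. Neither accurate placement nor plentiful protein proves olfactory origin, and a sponge may mainly absorb neighboring respiratory secretions.

Resample by head-down lavage, so that fluid can pool in the cleft. Have the donor kneel with forehead to floor, put 1 mL of saline at 37°C in one nostril, wait one minute, and collect what drains on standing. Freeze immediately. Although dilute, this fluid can be around ten times richer per microgram in the gland marker lipocalin 15. Other targets are unproven, so try both methods in opposite nostrils and compare target-to-protein ratios.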